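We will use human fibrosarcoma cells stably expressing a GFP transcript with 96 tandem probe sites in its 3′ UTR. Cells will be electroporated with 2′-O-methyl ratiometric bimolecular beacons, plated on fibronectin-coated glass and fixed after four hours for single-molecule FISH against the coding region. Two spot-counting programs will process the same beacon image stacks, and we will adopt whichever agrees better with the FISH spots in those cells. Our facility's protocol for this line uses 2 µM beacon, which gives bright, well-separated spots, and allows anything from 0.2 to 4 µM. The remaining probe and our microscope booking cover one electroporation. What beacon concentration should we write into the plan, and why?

You have one electroporation, and its purpose is to choose between two programs reading identical images. The concentration therefore needs to give spots that FISH can fairly judge, under the conditions in which you will later use the winner.

A beacon spot is a local concentration of unquenched reporter dye. Many beacons opened on one 96-site transcript will produce that, but so could degraded probe collected in vesicles, or aggregates. The 2′-O-methyl backbone limits degradation, and electroporation largely bypasses endocytic uptake. Any remaining false spots should lack a FISH partner, so they become part of the test, provided you match spots by position as well as comparing totals.

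Real transcripts could be hidden by too little labeling or too much diffuse background. Going toward 0.2 µM risks the first, while 4 µM risks the second for little expected gain. Bright, well-separated spots at 2 µM in this very line argue that neither is serious there. Competition with FISH is also unlikely, because the beacons bind the UTR and the FISH probes bind the coding region.

You might be tempted to lower the dose so that dim spots separate the programs more sharply. That would select the better program for images you do not intend to collect, and could leave both failing on poorly labeled transcripts. If they tie at the working dose, either will serve. Likewise, transcripts that FISH misses, or that carry no beacon, should affect both programs similarly.

The more consequential risk is that the FISH channel sees the beacon itself. These probes carry a reference dye as well as a reporter, and the cells also contain GFP. Diffuse GFP would mostly add background, but leakage from either beacon dye would put spots in exactly the matching positions and manufacture agreement.

Write 2 µM into the plan, because it already gives countable spots in your cells and represents your intended use. As the one precaution, leave a small portion of the same electroporated cells without FISH probes and confirm that their FISH channel shows no spots. I am confident that this is the best use of your remaining probe.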